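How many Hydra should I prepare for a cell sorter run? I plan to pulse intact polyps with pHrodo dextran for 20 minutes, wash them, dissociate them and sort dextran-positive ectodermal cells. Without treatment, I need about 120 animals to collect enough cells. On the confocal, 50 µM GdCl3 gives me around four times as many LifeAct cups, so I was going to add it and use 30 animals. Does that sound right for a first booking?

Thirty animals would probably leave you with about a quarter of the cells you need. Your sorter selects cells holding internalized dextran, whereas your fourfold figure describes cups that have yet to close. Cups become more numerous if they stall, even when no extra cargo gets inside. In intact Hydra, this gadolinium treatment markedly increases cups without detectably increasing filled macropinosomes, and changing the detector gives you no reason to expect extra uptake.

Prepare 120 animals. In general, divide the number of positive cells you need by the number recovered per untreated animal.

The uptake evidence comes from imaging at one dose and pulse length, so a modest effect is possible. To check, pulse treated and untreated groups together on at least three independent occasions. Wash and dissociate them identically, set gates with no-dextran controls, and compare live positive cells recovered per animal. Scale down only if that yield rises.

If it stays flat, try a pH-insensitive dextran too, since weak acidification could leave pHrodo vesicles too dim to pass your gate.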